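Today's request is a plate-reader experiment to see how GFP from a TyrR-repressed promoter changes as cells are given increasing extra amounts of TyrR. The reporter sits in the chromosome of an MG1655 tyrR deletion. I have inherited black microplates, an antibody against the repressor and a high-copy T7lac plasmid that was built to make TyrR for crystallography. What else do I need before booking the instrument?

The standard move is to reclone under an arabinose promoter, but that assumes T7lac cannot be adjusted without T7 polymerase. At high copy it can supply IPTG-dependent protein above native levels. I will therefore try the crystallography plasmid first, at 0, 3, 5, 10, 15, 100 and 1000 µM IPTG. Blotting equal total protein from density-matched cultures, beside wild type, will identify useful doses, and each gets empty-vector wells. Zero IPTG may still yield TyrR. This behavior is not widely established, so an absent or unchanging band would send me back to cloning.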